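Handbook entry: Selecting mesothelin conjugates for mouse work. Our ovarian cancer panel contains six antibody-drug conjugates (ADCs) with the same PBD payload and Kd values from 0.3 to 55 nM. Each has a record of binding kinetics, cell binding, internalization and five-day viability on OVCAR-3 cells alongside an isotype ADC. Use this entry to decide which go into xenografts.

1. Advance every well-made conjugate that binds specifically and internalizes, even if its killing matches isotype. Background killing can occur before a moderate, fast-dissociating binder occupies its target, so even lenient viability cutoffs can discard the winner.
2. Compare xenografts at equimolar doses and matched drug loading, including isotype. Step down threefold until candidates separate, because high doses hide differences.
3. Follow circulating antibody for at least three weeks and regrowth for six to seven, because differences emerge late.
4. Choose on durable low-dose control and tolerability, since evidence favoring moderate affinity is limited.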